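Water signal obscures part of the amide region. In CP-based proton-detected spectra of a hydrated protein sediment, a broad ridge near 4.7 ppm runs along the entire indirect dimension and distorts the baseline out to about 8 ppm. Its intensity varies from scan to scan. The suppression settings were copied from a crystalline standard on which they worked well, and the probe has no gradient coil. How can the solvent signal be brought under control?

Most likely the saturation is too short for this sample, since a sediment holds far more mobile water than crystals. The fluctuating remainder escapes phase cycling and becomes t1 noise. MISSISSIPPI works well without gradients once retuned.

1. Put the proton carrier on this sample's water line after the temperature has settled under spinning.

2. While magnetization is stored along z on nitrogen, apply alternating x and y saturation pulses at about 10 to 15 kHz. Array the total duration from 100 to 300 ms, then adjust the power, respecting probe duty limits and avoiding recoupling at half, one or two times the spinning rate.

3. Compare several single scans per setting, choosing the smallest reproducible residual with intact amide intensity. Then reset the receiver gain.

4. If fluctuations persist, watch the water in repeated small-angle spectra. A moving line suggests temperature or field instability, so check gas flow and drift, and add dummy scans to settle RF heating.

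If the residual is steady but large, spin the sediment down again, remove the supernatant and reseal the rotor, keeping the pellet wet. A shorter final CP, around 300 to 500 microseconds, can also help. Finish with a time-domain solvent filter and baseline correction, which tidy the remainder but cannot remove noise already under the amides.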